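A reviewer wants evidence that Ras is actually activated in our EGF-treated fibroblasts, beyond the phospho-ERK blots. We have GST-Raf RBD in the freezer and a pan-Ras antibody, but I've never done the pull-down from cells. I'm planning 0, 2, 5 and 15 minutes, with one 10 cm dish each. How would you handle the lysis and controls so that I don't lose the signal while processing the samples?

Keep everything cold, include magnesium, and get each lysate onto beads within about 10 minutes, because GAPs keep working after lysis until the RBD protects Ras-GTP. Your time points are good, with the peak likely at 2 to 5 minutes.

Starve cells overnight in 0 to 0.5% serum at about 80% confluence. On the day, prebind 20 to 30 µg of GST-RBD to 20 µl of glutathione beads per sample. Chill a lysis buffer of 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM magnesium chloride, 1% NP-40 and 10% glycerol, with EDTA-free protease inhibitors and phosphatase inhibitors.

Stimulate at 37 °C with the EGF dose from your ERK experiments, staggering dishes so you handle each alone. Move the dish onto ice, rinse once with cold TBS, drain well and scrape into 0.5 ml. Spin for 3 to 5 minutes at full speed at 4 °C, save 5% as input, and rotate the rest (ideally at least 0.5 mg) with beads for 30 to 45 minutes in the cold. Use equal volumes from matched dishes and assay protein afterwards. Wash three times quickly in lysis buffer, boil in sample buffer, run a 15% gel and transfer to a 0.2 µm membrane.

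For controls, take two extra unstimulated lysates and add EDTA to 20 mM, plus either 0.1 mM GTPγS or 1 mM GDP. Incubate for 15 minutes at 30 °C, then add magnesium chloride to 60 mM on ice and pull down. Include GST-only beads with stimulated lysate, and blot inputs for Ras and phospho-ERK. Quantify bound over input Ras across three experiments.

Pilot the nucleotide controls with 0 and 2 minutes first. A weak GTPγS band despite good input suggests deteriorated RBD, so make it fresh. If that control works but EGF gives little, pool two dishes and put soluble GST-RBD directly in the lysis buffer, adding beads after clearing. A Ras G-LISA is the fallback when material is limiting.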